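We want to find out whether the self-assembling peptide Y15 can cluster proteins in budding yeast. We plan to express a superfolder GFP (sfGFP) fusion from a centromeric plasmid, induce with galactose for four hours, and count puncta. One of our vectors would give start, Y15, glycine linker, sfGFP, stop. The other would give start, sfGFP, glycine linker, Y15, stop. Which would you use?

Your designs contain the same parts, but in one of them the short segment that does the assembling is also the very end of the chain. A small module needn't behave the same in every position, and a β-sheet tag that works at the front of a protein can work poorly as its last residues. The reason is unknown.

In mammalian cells, sfGFP that ends on Y15 assembles weakly, and that is your second design. If yeast behave similarly, you would count few puncta and might decide that the peptide doesn't work in this organism, when another layout would have served. The evidence is limited to one cargo, so in yeast this is a suspicion to test.

Make the first design, with all fifteen residues of Y15 at the N-terminus, your working construct. Alongside it, run the second both as drawn and with an HA epitope between Y15 and the stop codon. That tail restores assembly in mammalian cells, though other tails may not. Compare cells of similar brightness, and include untagged sfGFP.

Keep sfGFP as the cargo, because its weak dimerization probably helps clusters grow into visible puncta, whereas a monomeric fusion can cluster and still look diffuse. Before calling any strain negative, measure fluorescence anisotropy, which falls when neighbouring fluorophores exchange energy. If position matters in yeast, it should fall further with Y15 first, or followed by HA, than with Y15 last.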